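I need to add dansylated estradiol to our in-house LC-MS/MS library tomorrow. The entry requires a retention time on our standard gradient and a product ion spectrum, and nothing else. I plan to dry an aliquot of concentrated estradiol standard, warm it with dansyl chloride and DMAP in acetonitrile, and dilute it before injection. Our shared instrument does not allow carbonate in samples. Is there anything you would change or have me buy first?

Your plan will do the job with what you have. The time to reconsider DMAP is when you are sulfonylating estradiol and need every bit of sensitivity. Compared with carbonate buffer, it leaves you about two thirds of the signal with dansyl chloride and under half with pyridine-3-sulfonyl chloride. For trace measurements without inorganic salts, I would have you use quinuclidine in acetonitrile, which comes out about level with the buffer.

You, however, are starting from a concentrated standard and recording only where the derivative elutes and how it fragments. The product is the same dansyl estradiol whichever base you use, and a somewhat smaller peak has the same retention time and the same product ions.

Run the reaction, evaporate the solvent, and redissolve the residue in mobile phase. Dilute it enough to give a strong peak that does not overload the column or detector. Take the retention time at the apex, collect the spectrum across the peak, and note the collision energy. Go ahead with DMAP tomorrow and enter both results in the library.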